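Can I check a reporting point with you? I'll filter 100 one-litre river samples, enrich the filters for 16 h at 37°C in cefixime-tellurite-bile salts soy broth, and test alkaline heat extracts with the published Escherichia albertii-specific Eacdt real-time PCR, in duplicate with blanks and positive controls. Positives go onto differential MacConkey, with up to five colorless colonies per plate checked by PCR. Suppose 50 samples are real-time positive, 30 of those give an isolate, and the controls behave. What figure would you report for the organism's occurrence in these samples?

The choice turns on the 20 positives without an isolate. Could they be cross-reactions with other DNA in the broth? That would need a non-target sequence matching both primers and any probe well enough to amplify, in a fifth of your samples. Related cdt genes occur in E. coli, but this assay was designed to distinguish them, and recovering the organism from 30 positives supports its performance in your water. Clean blanks argue against contamination too.

Meanwhile, missed isolates are just what I'd expect. PCR can detect E. albertii as a tiny minority of an enrichment, whereas you're picking only five colonies among other colorless growth. Even if it made up a tenth of those colonies, you'd miss it roughly 60% of the time. So the gap fits the lower sensitivity of isolation, and counting only isolates would understate occurrence.

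I'd report E. albertii as detected in 50% of samples by enrichment real-time PCR (50/100; 95% confidence interval roughly 40–60%), with isolates recovered from 30% of all samples, or 60% of the PCR positives.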